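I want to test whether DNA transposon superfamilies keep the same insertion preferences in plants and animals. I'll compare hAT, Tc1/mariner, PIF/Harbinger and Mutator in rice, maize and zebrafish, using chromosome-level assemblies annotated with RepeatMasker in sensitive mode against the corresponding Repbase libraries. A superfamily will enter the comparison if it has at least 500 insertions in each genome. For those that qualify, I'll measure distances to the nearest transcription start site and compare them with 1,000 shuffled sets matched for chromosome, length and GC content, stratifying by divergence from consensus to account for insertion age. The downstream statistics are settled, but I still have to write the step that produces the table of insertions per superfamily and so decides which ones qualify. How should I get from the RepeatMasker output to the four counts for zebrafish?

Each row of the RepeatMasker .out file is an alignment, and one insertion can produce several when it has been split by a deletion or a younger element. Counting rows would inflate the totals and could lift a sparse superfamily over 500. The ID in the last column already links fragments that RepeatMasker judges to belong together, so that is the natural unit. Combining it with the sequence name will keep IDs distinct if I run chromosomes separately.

Assigning those insertions is harder, because I have to ask where the class/family label comes from. It is inherited from the library consensus, and RepeatMasker never tests it. Thousands of hits can thus depend on a single classification, which no score filter or fragment merging would correct. The risk seems greatest for Mutator, which is familiar in grasses but has little established presence in vertebrates. Its whole zebrafish count could belong to something else.

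Before counting, I'll translate the consensuses behind all four groups in six frames and check that they align across the catalytic domain of trusted transposases, excluding these library entries from my references. Families lacking that domain will stay unconfirmed unless they share termini and target site duplications with a validated family.

The four numbers will be the merged insertions from supported families, with raw totals footnoted and the same rules used for rice and maize. If Mutator has no such family in zebrafish, I'll write "none confirmed" and drop it, however far its raw total exceeds 500.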